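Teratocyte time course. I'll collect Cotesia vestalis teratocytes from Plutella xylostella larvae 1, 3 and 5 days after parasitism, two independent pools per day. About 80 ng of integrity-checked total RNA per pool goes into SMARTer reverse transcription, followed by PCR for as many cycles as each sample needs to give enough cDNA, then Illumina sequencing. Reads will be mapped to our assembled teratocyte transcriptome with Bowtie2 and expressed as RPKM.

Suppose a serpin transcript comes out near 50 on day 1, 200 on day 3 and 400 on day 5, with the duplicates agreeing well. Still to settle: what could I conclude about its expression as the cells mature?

The obvious reading is that the serpin transcript becomes more abundant as the teratocytes mature, rising about fourfold by day 3 and eightfold by day 5.

Could the processing create that pattern? PCR favours some templates over others, and the samples may receive different numbers of cycles. However, each starts from the same 80 ng of intact RNA, so they should finish within a few cycles of one another, and bias in the cycles they share largely cancels. Even a 10% advantage per cycle over three extra cycles gives only about 1.3-fold. That input is also ample for SMARTer, so random sampling of a transcript this abundant is negligible.

Length and mapping biases apply to the same sequence, against the same reference, on every day. RPKM does depend on what else is expressed, but to produce the whole rise, transcripts making up nearly nine-tenths of the day 1 reads would have to disappear. That would be a drastic change, obvious in the count table. Ordinary shifts in composition would only adjust the size of the increase.

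The rise is large, progressive and reproduced in independent pools, so the straightforward reading holds. Serpin expression, as a share of teratocyte mRNA, increases from day 1 to day 5 by roughly eightfold, with the steeper proportional rise between days 1 and 3.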